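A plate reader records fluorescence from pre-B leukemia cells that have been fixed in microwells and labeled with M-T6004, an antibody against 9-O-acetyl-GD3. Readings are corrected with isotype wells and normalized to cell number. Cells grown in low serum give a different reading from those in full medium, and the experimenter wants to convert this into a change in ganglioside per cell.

Begin with what produces the light. Every bound antibody contributes, whichever molecule holds it. In the linear range, the corrected signal is

S = aG + P,

where G is accessible ganglioside, a is signal per unit of ganglioside, and P is signal from antibody bound to proteins. Isotype subtraction leaves P intact because that binding depends on the antibody's own recognition site.

Using the ratio of readings as the ratio of ganglioside assumes that P is negligible or changes in proportion. Yet M-T6004 and D1.1 reveal many proteins on pre-B leukemia blots, including sialylated nucleolin near 100 kDa and a band near 75 kDa. How much they add in a well is unknown, so S cannot determine G.

Two further measurements follow. Obtain the ganglioside ratio by lipid mass spectrometry on equal cell numbers, avoiding alkali to preserve the acetyl ester. Then immunoblot both lysates to look for protein carriers, whose 9-O-acetyl sialic acid can outlast the procedure. Check your own cells, since the pattern is known mainly from one line. Report the plate values as total M-T6004 binding.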